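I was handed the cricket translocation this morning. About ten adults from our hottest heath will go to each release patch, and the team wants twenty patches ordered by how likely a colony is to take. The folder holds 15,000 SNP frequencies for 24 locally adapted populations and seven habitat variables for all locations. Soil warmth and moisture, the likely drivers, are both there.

Data like these arise because each population costs a field trip, while extra habitat variables come cheaply and often track the same sunshine and drainage. So I have few populations and overlapping predictors. One model containing everything would apportion their effects erratically, and on patchy heathland its ranking could lose to ordinary environmental distance.

I'll therefore run seven latent factor mixed models, one per standardized variable, taking the factor count from a genetic PCA and retaining every SNP that passes quality and frequency filters. Shared effects will be counted more than once, probably the smaller error.

The seven coefficient vectors become the columns of B. For each patch, d is its difference from the source heath on the same scale, and the geometric offset is dᵀBᵀBd divided by the SNP count. I must keep the off-diagonal terms. Smaller means more promising, though it gives me no probability.

This advantage hasn't been confirmed in real releases. I'll compare against squared Euclidean distance and a fit on leading environmental components, drop populations one at a time, and flag patches that move.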